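"No c-fos, so no activation" is an easy misreading of a stained mouse brain. In hunger-promoting neurons, an engineered Gs-coupled receptor can drive prolonged feeding without detectably raising this popular marker. The reason is unknown, but staining for an earlier event, phosphorylation of the protein CREB, shows the response.

In general, each step between an activity and its indicator is another place for a true signal to disappear.

**Exercise**

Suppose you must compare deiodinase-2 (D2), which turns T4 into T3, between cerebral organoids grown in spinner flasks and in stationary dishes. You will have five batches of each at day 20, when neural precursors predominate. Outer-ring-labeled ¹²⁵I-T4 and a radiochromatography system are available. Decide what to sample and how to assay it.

**Solution**

T3 formation resembles CREB phosphorylation, the early event, while T3 in the medium resembles c-fos. The likeness is one of logic only, but these organoids are known to be capable of showing no detectable release despite active D2. Their precursors may retain T3, and their deiodinase-3 (D3) may destroy it. Sampling medium could make both groups seem inactive and conceal any difference.

Assay sonicates, with unlabeled T3 to compete for D3. Sonicate washed pools on ice, reserve some for protein measurement, and add dithiothreitol to 20 mM. As a first trial, combine 50–100 µg protein, 100,000 cpm tracer, 1–2 nM T4 and 10 nM T3 in 200 µL. Incubate beside tissue-free blanks for 1–3 hours at 37°C, add two volumes of cold methanol, centrifuge, and chromatograph the diluted supernatant.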